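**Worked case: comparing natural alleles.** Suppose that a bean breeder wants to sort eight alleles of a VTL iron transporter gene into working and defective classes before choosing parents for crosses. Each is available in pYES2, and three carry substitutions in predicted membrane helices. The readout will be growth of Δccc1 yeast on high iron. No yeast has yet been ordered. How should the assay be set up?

**Solution.** Alleles will be called defective because something fails to happen in a substitute organism. Such calls are only as good as that organism's ability to reveal activity, which can differ between strains with the same deletion. In an unresponsive yeast, sound and broken alleles would look alike, and useful parents might be discarded.

The right strain cannot be deduced. Limited evidence shows that VTLs able to rescue Δccc1 in DY150, a W303 derivative, can give no rescue in the BY4741 deletion-collection strain, for unknown reasons.

Therefore obtain DY150 Δccc1 and its parent. Spot fivefold dilutions on galactose medium lacking uracil, with and without 5 mM FeSO4. Include both strains with empty vector, and the mutant with VIT1 and a VTL known to complement. Confirm that the reference allele outgrows the empty-vector mutant, and classify no allele from a BY4741 negative without retesting it in DY150.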